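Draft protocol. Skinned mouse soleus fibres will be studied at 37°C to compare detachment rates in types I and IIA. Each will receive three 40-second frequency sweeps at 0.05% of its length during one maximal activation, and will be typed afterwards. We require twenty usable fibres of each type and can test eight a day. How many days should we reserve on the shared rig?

Comments. The booking rests on an attrition rate that hasn't been measured for this procedure. It is tempting to fill such a gap with the material's general reputation, but attrition is produced by material and method jointly, and any error in it multiplies through the schedule.

Here, lore would have most fast fibres failing in the warmth. Assume 80% and you would plan to test a hundred IIA fibres. Yet the damage probably depends on attachment and length excursions, and your excursions are tiny. Human I and IIA fibres, prepared as below, both come through three minutes at 37°C with only 3–5% excluded. Mouse fibres are faster and may differ, so verify the yield before making a large booking.

1. Fix the ends with glutaraldehyde, attach fresh clips there, and use ATP-regenerating solutions with 1 mM dithiothreitol.
2. Activate once at 15°C, relax, reset sarcomere length, and warm over 1–2 minutes.
3. Use the first days to estimate type shares and exclusions, rejecting poor fits and tension losses over 10%.
4. Divide twenty by the retained fraction and by the scarcer type's share. If these are 0.88 and 0.35, you need 65 fibres, or nine days.
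5. If exclusions run well above 12%, examine the mounting before extending the booking.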